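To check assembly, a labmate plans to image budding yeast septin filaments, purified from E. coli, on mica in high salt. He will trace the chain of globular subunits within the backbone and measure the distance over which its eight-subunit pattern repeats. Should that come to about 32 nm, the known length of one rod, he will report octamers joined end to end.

His reading is sound. Lipid testing becomes necessary when dots beside a septin filament are called a domain because a deletion removes them, since anything the domain carried would go too. Those dots can also recur about every 32 nm. He, however, is following the subunits of the backbone itself and comparing their repeat with an independently known rod length. That comparison holds whatever lies alongside. He should calibrate the scanner, average over several repeats, and report the octamer spacing as planned.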